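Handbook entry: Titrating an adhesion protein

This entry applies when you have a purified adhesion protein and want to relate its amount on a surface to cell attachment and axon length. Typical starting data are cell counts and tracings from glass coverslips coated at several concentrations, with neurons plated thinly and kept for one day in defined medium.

1. Switch to glass carrying hexagonal gold nanodot arrays, because spacing sets the dose. Singly occupied dots d nanometers apart give 1.155 × 10⁶/d² molecules/µm².
2. Passivate between dots with polyethylene glycol (PEG). Otherwise, growth on glass, apparently supported by shed proteins, can conceal your protein's effect even without serum.
3. Bind the protein's membrane-proximal His tag to the dots through nickel-loaded thiol-nitrilotriacetic acid, so that orientation is uniform.
4. Compare bare and PEG-only glass, since labs report mixed findings. Proceed only if PEG alone remains essentially cell-free.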